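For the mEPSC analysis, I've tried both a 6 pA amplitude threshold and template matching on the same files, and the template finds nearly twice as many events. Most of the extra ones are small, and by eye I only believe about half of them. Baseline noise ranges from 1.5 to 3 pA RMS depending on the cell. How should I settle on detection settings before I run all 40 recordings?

I'd use template matching followed by one fixed amplitude cutoff, calibrated on a few files and then locked for all 40. Your 6 pA threshold is four times RMS in the quietest cells but only twice RMS in the noisiest, and the template is probably finding both real small events and noise.

Pick about six recordings spanning your noise range and groups, with their identities hidden. Filter them identically, at around 1 to 2 kHz, and build the template from 50 to 100 clean, isolated events. If your software uses the Clements and Bekkers criterion, try values from 3 to 5, expecting to land near 3.5 or 4. Start the amplitude cutoff at three times the RMS of your noisiest accepted cell, which is 9 pA. If only a few cells exceed 2.5 pA RMS, you could exclude them and use 7.5 pA, provided they aren't mostly from one group.

Then test the settings in two ways. Run detection on the inverted traces, where hits give a rough false positive rate. Also add simulated events of 5 to 20 pA to quiet stretches and count how many are recovered. Choose the most permissive settings that keep false positives below about 5% of detections, and check that recovery above the cutoff is similar in quiet and noisy cells. If it isn't, raise the cutoff. If simulation is awkward, compare against a minute per file marked independently by two people. Deconvolution is a better choice if events often overlap.

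For the full run, analyze the same duration per cell, say three minutes starting at a fixed time after break-in, and summarize by cell. Compare noise between groups, since a difference can masquerade as a frequency effect, as can an amplitude shift that carries events across the cutoff. Finally, rerun with the cutoff 2 pA higher and lower to see whether your conclusion holds.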